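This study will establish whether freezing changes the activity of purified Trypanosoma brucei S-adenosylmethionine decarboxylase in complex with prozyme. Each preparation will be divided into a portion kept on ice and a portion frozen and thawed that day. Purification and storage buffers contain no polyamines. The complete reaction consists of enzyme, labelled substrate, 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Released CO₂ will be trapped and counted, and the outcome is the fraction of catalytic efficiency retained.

Reactions will be started directly with enzyme and analysed by ordinary initial-rate kinetics.

We considered whether a long preincubation was needed. It matters when putrescine stimulation is measured with enzyme stored without putrescine, because activation appears to develop slowly even at millimolar concentrations. An immediate assay then risks understating the effect, so both arms are held for about two hours at 37°C before substrate is added. Our reactions contain no putrescine, and the complex with prozyme is already assembled. There is consequently no such activation to wait for.

The work will proceed in the following order.

1. We will measure protein concentration in each portion and assay the paired portions in the same session, in alternating order.
2. We will choose a reaction time over which product rises linearly and less than about a tenth of the substrate is consumed, beginning with roughly 50 nM heterodimer.
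3. We will warm substrate mixtures spanning Km to 37°C, add a small volume of enzyme, and seal each vial immediately with its trap. Reactions will be stopped with acid, and all vials will receive the same trapping time.
4. We will subtract an enzyme-free blank at each substrate concentration. Counts will be converted to rates using counting efficiency, specific radioactivity, reaction volume and time.
5. We will fit v = kcat[E][S]/(Km + [S]) for each portion, where [E] and [S] are the enzyme and substrate concentrations, and inspect the residuals.
6. We will divide kcat/Km for each thawed portion by the value for its unfrozen partner. The result will be the geometric mean of these ratios with a 95% confidence interval, treating independent preparations as the replicates.

An interval lying wholly below one will be read as a loss of efficiency on freezing and thawing. The conclusion will apply to the heterodimer under the stated assay conditions.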